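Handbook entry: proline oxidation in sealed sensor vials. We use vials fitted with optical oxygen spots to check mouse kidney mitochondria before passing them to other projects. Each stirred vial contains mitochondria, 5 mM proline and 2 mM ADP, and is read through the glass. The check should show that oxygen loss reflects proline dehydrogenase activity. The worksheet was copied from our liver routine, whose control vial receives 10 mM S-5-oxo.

The change from liver to kidney matters, because this S-5-oxo dose inhibits proline respiration in the former and hardly affects the latter.

1. Prepare control vials with 2, 5 and 10 mM tetrahydro-2-furoic acid (THFA), because it is effective in either tissue.
2. Compare them with vehicle at identical proline, since substrate competes with inhibitor.
3. Verify inhibition in permeabilized kidney mitochondria when adopting this routine, as the supporting evidence is narrow.
4. Accept THFA-sensitive preparations even if S-5-oxo does nothing, because that failure cannot exclude proline dehydrogenase.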